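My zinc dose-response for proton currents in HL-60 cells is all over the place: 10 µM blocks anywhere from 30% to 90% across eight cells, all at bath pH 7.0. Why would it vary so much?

My best bet is that you are measuring at different points on each cell's activation curve. Zinc shifts Hv1 activation positive and slows opening, so the same dose can look nearly complete near threshold and weak with a long, strong pulse. Threshold varies with internal pH and activation state, even at a fixed bath pH.

Check this in your existing data by plotting percent block against each cell's control threshold and reversal potential. If reversal varies by more than about 5 to 10 mV, use 100 mM MES at pH 6.0 inside, wait five minutes after break-in, and leave 15 to 20 seconds between pulses. Then quantify zinc by the shift in the conductance-voltage curve or the slowing of activation.

Next, suspect variable free zinc, especially if the results cluster by day. EGTA, phosphate, and residual serum all bind it, so omit them from the bath, rinse the cells well, and dilute fresh from a slightly acidified stock. Verify pH daily, since protons compete with zinc, and perfuse until the effect plateaus.

Finally, leak or chloride current will make block look weak, particularly in cells with small proton currents. End each recording with 1 mM zinc and subtract the resistant current. If scatter remains, run the whole concentration series within each cell, with washout to check for rundown.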